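The rotating rod is meant to measure how well rats recover movement after spinal injury. I read that many trained rats simply don't try to hold on. Staying up takes willingness as well as ability, so entering every refusal as zero seconds makes the animals seem more disabled than they are.

Reporter cells for Parkinson's protein aggregates have a similar weakness. They should develop fluorescent clumps when given brain extract containing aggregation seeds, but can stay blank with brain full of aggregates. Possibly the clumps grow too slowly to keep up with cell division.

Each test asks for a second achievement, and records its absence as absence of the first.

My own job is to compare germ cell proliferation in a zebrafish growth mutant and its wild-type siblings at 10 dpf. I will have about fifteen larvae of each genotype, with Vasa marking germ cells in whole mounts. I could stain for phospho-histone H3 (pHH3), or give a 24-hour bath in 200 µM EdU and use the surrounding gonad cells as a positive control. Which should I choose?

Division corresponds to the rat's ability, and incorporating EdU to its willingness. If germ cells fail that second demand, both genotypes will look quiescent and I'll miss any defect. Unlike a refusing rat, though, such a cell gives nothing away under observation, so I need another readout.

It is known that immersion at this age can leave multiplying germ cells unlabelled while most somatic neighbours light up, although poor incorporation is only the suspected reason. My positive control would therefore prove nothing about germ cells.

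I'll choose pHH3, which needs no uptake. It sounds too sparse, but with tyramide amplification and nucleus-wide signal counted, about half of wild-type germ cells can score at 10 dpf. I'll match stages and treat the percentage as a relative index. Since other labs' results are mixed, I'll also try EdU on spare wild types, checking both markers against germ cell counts every two days from 8 to 14 dpf.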